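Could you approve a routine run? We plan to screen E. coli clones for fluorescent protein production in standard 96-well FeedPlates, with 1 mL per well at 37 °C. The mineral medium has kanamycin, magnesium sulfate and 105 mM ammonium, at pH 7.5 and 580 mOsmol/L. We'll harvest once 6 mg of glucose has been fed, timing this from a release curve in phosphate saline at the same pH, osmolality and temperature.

Your harvest time depends on the plate behaving identically in two liquids that agree in three properties but differ in composition. It is easy to assume that knowing what drives a process tells you everything that affects it. Yet an ingredient included for quite another purpose can alter what comes out, and a calibration without it gives no warning.

You include ammonium to feed the cells, but it also affects this plate. The saline curve will tell you to harvest after about a day, when your medium will have received only about 3 mg of measurable glucose. You would rank the clones halfway through the intended feed.

Please change the calibration before starting. With the standard matrix, ammonium at anything from about 20 mM up to your concentration roughly halves measurable delivery, however well pH and osmolality are matched. Glucose may be reacting with ammonia before it leaves the silicone. Put your complete medium in uninoculated wells and follow it for 72 hours, using three fresh wells at each time and correcting for evaporation by weight. Don't force the fit through zero. Expect something near 0.093 mg/h with a 0.9 mg intercept, which puts 6 mg at about 55 hours, but set the harvest from your own line.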